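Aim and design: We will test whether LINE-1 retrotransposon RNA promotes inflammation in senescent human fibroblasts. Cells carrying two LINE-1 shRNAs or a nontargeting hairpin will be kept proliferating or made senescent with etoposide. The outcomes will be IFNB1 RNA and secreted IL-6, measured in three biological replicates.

Attribution: Differences will be assigned to the shRNA treatment until other retroelement families have been measured. Sequence searches are insufficient for this purpose, since in THP1 cells a pool targeting HML-2 reduces families it is not predicted to recognize. This has not been established for LINE-1 hairpins in fibroblasts, so we will test it directly.

Measurement: Using the knockdown validation cDNA, we will quantify five other expressed families, including endogenous retroviruses distant from LINE-1, in proliferating and senescent cells. Primers will sit in the most conserved region of each sequence cluster within a family and must not amplify LINE-1. Controls will omit reverse transcriptase.

Analysis: We will fix the smallest meaningful decrease in advance and estimate each knockdown-to-control ratio with its confidence interval. If every interval excludes that decrease, we will declare specificity among the assayed families.

Decision: Any decline will trigger single-hairpin experiments. A hairpin causing it will be replaced if a comparably effective one does not. Wherever declines persist, we will report the inflammatory outcomes as following a multifamily knockdown.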